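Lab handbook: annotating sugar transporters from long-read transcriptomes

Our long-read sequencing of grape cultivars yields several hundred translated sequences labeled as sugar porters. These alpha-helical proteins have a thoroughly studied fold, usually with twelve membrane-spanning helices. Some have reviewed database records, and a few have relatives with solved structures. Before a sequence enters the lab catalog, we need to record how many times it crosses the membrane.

Test several topology predictors on well-characterized sugar porters, and take the catalog's counts from curated annotation or a consensus constrained by experimental evidence. A high benchmark score, the use of profiles and a familiar fold are no assurance. Benchmarks remove similar sequences, whereas our catalog repeats them, so one blind spot can spoil hundreds of counts.

1. Estimate from curated records what share should have twelve helices, because searching by label admits nonmembers. For a descriptive summary these records suffice, although many are themselves predictions.
2. Remove transit and signal peptides, which can be mistaken for helices. Where a signal peptide was removed, constrain the new N-terminus to be non-cytosolic.
3. Run predictors with different algorithms through our own pipeline, and score each on known members of every large subfamily. Spend the most care here, because a tool that leads on one collection can trail on another.
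4. Transfer experimental topology from homologs with over 40% identity, provided the alignment covers over 80% of the query and all helices. Weaker or partial matches can mislead.
5. Calculate each label's support at each residue as the summed weight of sources giving that label, divided by the total weight. Weight predictors by per-protein accuracy, from 0 to 1, and experiments by about 20, so that measurements prevail. Use the supports to constrain a topology hidden Markov model, which returns one coherent topology.
6. Average the posterior probabilities of the labels along the best path to obtain a reliability score. Start with a cutoff near 0.85 and recalibrate it on known transporters, since it may not transfer.
7. Inspect counts other than twelve, split votes and low scores, because any of them may signal a prediction error.

The evidence for this advice comes from older tools applied to G protein-coupled receptors, and labs report mixed results. Use step 3 to check whether it holds for transporters. Beta barrels are outside this procedure.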